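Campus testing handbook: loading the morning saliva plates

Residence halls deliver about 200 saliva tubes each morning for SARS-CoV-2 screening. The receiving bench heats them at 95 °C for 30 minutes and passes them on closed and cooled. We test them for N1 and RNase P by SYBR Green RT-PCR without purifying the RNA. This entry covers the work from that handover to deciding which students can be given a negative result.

1. Add an equal volume of 2× TBE-Tween and mix thoroughly, because this is your last chance to do so.
2. **Rack the tubes upright at room temperature and leave them alone for at least five minutes.** This lets particulates sink. Loading freshly mixed saliva can increase Ct and cause false negatives, probably because those particulates inhibit the reaction.
3. Pipette 5 µL from the top layer into 15 µL of master mix. A tip pushed to the bottom collects the material you just let sink.
4. Do not remix between wells. A shaken tube needs another five minutes.
5. Interpret negatives cautiously, since some settled samples lose viral signal while RNase P amplifies normally. Spike a separate aliquot to look for interference.
6. If the spike fails or the student is probably infected, arrange extraction or a swab. Diluting or reheating cannot be trusted to recover the signal.

Settling has not helped consistently across laboratories. Before adopting it with any reagent set, compare mixed and settled replicates from a few dozen individually spiked negative salivas.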